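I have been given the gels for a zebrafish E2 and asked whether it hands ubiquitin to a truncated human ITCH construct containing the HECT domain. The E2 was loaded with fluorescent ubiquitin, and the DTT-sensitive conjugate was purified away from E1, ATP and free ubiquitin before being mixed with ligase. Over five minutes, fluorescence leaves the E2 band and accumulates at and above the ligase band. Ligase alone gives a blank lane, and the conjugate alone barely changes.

A fish E2 with a shortened human HECT ligase makes me pause. When would that pairing mislead me? It could do so in a mixture containing E1, ATP and free ubiquitin, where the only evidence is that products vanish without E2. There, the protein might promote conjugation merely by being present, while ubiquitin reaches the ligase by another route. I would need a charging assay and a cysteine-to-alanine control to tell the difference.

But these reactions began with purified conjugate. All the labelled ubiquitin entered the tube attached to the E2, through a bond whose sensitivity to DTT marks it as a thioester. With E1 and ATP gone, any ubiquitin that falls off cannot be activated again. Label on the ligase therefore came from the E2, and the stable conjugate-only sample shows that spontaneous breakdown does not explain the loss.

I can read the time course in the ordinary way. I will quantify both regions of each lane, plot them against time, and report that this E2 transfers ubiquitin to the ITCH construct under these conditions.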